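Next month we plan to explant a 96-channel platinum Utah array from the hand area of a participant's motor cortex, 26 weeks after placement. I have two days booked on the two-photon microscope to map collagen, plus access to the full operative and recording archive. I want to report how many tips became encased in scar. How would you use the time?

Spend it on the vessels. The covering can include the participant's original pia, so counting collagen-coated tips won't establish scarring. Leave the array uncleaned and take side and tip-facing second-harmonic mosaics (920 nm excitation, about 460 nm detection, 10% overlap). Draw the vessel paths and register them, along with the grid, to the pre-implant cortical photo. Pull the recordings for channels where they match, as big spikes there make failed insertion unlikely. Write up those areas as containing native pia, perhaps with scar, and the others as collagen-rich tissue of undetermined origin.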